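Users of the Canadian FRAX calculator naturally suppose that answering "yes" to prior fracture is enough. That answer groups people with one old wrist break alongside those with several fractures, whose higher risk is consequently underestimated.

Similarly, people watching their hand and a rubber one being stroked can own, and feel touch on, both. Substituting an opposite-sided hand mainly lowers ownership, so an averaged questionnaire moves little. Blending disguises a localised difference.

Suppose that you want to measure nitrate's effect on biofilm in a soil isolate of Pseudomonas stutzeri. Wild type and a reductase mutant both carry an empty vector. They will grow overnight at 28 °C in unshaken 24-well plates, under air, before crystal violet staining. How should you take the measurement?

Look for components that one number would blend.

| Case | Where the difference lies | What dilutes it |
|---|---|---|
| Fractures | Multiple breaks | Milder histories |
| Illusion | Ownership | Touch |
| Well | Possibly the floor | Air–liquid ring |

Anaerobic respiration can favour the floor in Shewanella, where an empty plasmid can boost the ring enough to obscure a twofold response. Suspect, without assuming, a similar false negative here.

No ready-made multiplier can repair it, as one can for fracture risk. Instead, photograph the dried stain from beside and beneath the wells, and rate ring and floor separately before solvent mixes them. Grow plasmid-free versions of both strains alongside, with and without nitrate, to reveal whether the vector or its selection shifts the baseline.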